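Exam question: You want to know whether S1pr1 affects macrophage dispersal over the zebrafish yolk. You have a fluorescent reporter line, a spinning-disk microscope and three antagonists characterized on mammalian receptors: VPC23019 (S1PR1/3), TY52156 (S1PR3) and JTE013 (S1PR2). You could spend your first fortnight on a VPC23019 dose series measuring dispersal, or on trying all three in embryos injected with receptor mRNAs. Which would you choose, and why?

Model answer: The first option assumes that a drug's targets stay the same between species. They may not, possibly because receptors diverge or uptake is limited, and even a smooth dose-response curve doesn't identify the protein responsible. In zebrafish, 50 µM VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, so altered dispersal might be wrongly assigned to S1pr1. Lower doses can't be assumed to restore selectivity.

I would take the second option. I would inject each zebrafish receptor's mRNA separately at the one-cell stage, establish reproducible phenotypes, and apply each drug or vehicle from 5.5 to 24 hours post fertilization. The drug to use is whichever lowers the affected fraction for S1pr1 only. Despite its label, the leading candidate is TY52156 at 100 µM, which acts selectively on that receptor in these embryos.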